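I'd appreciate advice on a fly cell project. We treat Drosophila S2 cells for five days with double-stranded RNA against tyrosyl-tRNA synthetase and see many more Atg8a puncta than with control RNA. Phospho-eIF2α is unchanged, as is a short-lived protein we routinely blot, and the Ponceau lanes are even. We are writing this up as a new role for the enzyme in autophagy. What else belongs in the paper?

The main missing item is the rate of protein synthesis on day five. In human cells, prolonged synthetase depletion can cut that rate by more than half without disturbing such markers. The evidence is limited and may not extend to flies, but your blots have the same weaknesses. Translation can slow without eIF2α phosphorylation, a protein's level can hold if its degradation also slows, and your lanes are even because you loaded them that way.

Incubate the cultures with [³⁵S]methionine/cysteine for two hours in complete medium and count acid-insoluble label per cell. For background, pretreat with 100 µM cycloheximide for 30 minutes, checking that this blocks your cells. Subtract that value from both groups, then divide knockdown by control.

If the rate is reduced, hold control cells for five days at cycloheximide doses that bracket the reduction, exchanging drug and medium daily. Do the same with lactimidomycin and score puncta. Similar accumulation means slow translation could account for your finding. Its absence argues against general inhibition, while leaving open both a new function and selective loss of an autophagy regulator.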